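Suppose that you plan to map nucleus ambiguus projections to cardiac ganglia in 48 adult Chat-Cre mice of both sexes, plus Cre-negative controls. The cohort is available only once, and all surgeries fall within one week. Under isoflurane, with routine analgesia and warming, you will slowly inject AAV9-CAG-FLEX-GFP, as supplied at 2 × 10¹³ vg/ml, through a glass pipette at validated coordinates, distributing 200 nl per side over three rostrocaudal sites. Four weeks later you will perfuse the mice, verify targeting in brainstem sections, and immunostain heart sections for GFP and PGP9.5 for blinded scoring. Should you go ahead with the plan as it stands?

We will be scoring GFP in fibers around PGP9.5-positive neurons, which requires the source cells to express the reporter and keep their axons for four weeks. Could other fibers light up? Cre-negative controls cover leaky expression and staining background, and brainstem sections will reveal spread to the cholinergic dorsal motor nucleus. Many cardiac ganglion neurons also express Chat, but little vector should reach them from a slow, small injection, and green cell bodies would give that away.

An empty ganglion is harder to read. It could mean no projection, a missed injection, or loss of the neurons we labeled. Validated coordinates and histology address misses, so let's look at dose. We are delivering 200 nl at 2 × 10¹³ vg/ml, or 4 × 10⁹ genomes per side, around a slender nucleus. AAV9 transduces motor neurons efficiently, CAG drives very strong expression, and high vector and GFP loads can kill neurons over weeks. Slow delivery across three sites limits mechanical injury, but exposes more of the nucleus to undiluted stock.

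These neurons also supply the larynx, pharynx and esophagus, and we are injecting both sides. Damage could therefore cause aspiration, weight loss or airway compromise, costing us animals as well as labeling. The Cre-negative mice would barely express GFP, so they could look healthy throughout. We don't know that this lot is toxic at this dose, since thresholds vary with preparation and cell type. But signs would probably emerge only after the week of surgery, when all 48 irreplaceable mice had been injected. Simply guessing a dilution could leave the terminals too sparsely labeled.

The risk of delayed toxicity is too substantial to go ahead as written. We should first run the stock and roughly fivefold and twentyfold dilutions in a few separate Chat-Cre mice for the full four weeks, assessing weight, breathing and ambiguus neuron survival, then give the cohort the lowest well-tolerated dose that clearly labels cardiac terminals.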